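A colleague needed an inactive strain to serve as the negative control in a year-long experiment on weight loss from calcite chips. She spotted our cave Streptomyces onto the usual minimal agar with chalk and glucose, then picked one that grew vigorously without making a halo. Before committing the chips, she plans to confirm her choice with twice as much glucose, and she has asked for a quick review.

Her candidate has only ever been tested with sugar. On minimal agar, glucose can stop cave Streptomyces from clearing carbonate despite vigorous growth, so this control might dissolve her chips. Doubling the glucose would not settle that. She should spot the candidates on minimal agar with 2 g/l CaCO₃ and no added sugar, paired with identical plates containing 5 g/l glucose, and include uninoculated plates. After four weeks at 28°C, she should choose one that grows on both and clears neither, recording no detectable dissolution on those media.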